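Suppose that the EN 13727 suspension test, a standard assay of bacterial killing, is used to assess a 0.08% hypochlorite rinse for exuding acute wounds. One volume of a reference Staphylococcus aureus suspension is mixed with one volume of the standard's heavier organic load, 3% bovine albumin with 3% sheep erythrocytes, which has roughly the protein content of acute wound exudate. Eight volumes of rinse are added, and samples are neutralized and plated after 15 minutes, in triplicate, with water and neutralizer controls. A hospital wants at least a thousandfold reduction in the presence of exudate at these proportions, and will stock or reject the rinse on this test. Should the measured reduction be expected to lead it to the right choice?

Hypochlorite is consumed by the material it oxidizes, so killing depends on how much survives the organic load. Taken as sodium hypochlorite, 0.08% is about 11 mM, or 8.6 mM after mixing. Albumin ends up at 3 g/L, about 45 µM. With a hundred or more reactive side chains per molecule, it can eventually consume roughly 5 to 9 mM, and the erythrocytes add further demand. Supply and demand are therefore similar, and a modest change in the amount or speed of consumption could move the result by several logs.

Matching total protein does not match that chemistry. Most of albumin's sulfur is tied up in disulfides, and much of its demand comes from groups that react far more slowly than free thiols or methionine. Albumin is only part of this load, however. What do the erythrocytes contribute once hypochlorite lyses them? They release glutathione and hemoglobin, whose thiols and heme react readily and could remove the chlorine that albumin leaves. Acute exudate usually has few red cells, although its peptides and free amino acids also consume chlorine. Each fluid thus has scavengers that the other largely lacks, and an argument can be made for either being harsher.

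Only direct measurement resolves this. The albumin and erythrocyte mixture tends to suppress such a rinse more strongly, leaving roughly one log of killing where acute exudate permits three or more. That knowledge rests on few products and organisms, and the mechanism is unconfirmed.

The measured reduction should not be expected to give the right choice, and the likelier error is turning down a rinse that meets the requirement. The hospital should substitute pooled, sterile-filtered acute exudate at the same volume, record any dilution during collection, and base its decision on that reduction. A pass there is reasonably likely but not assured.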